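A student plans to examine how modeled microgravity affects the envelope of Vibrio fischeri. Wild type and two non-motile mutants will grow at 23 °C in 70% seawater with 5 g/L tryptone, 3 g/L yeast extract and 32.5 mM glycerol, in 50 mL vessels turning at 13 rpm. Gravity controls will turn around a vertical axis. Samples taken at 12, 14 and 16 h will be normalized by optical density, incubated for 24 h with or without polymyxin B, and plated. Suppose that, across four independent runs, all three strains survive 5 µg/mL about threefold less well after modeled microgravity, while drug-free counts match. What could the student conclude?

The first thing I would consider is whether the cultures entered the challenge in comparable states. Modeled microgravity can change growth, and polymyxin killing depends on both inoculum and growth phase. However, you normalize by optical density, the drug-free counts match, and the samples span 12 to 16 h. If the difference holds across that window, a brief mismatch in growth phase is an unlikely explanation.

The medium also matters, because magnesium and calcium in seawater stabilize lipopolysaccharide and compete with polymyxin. That affects the potency of 5 µg/mL, but it applies equally to both groups and should not create a threefold difference. Finally, 24 h allows survivors to regrow, so your counts reflect killing and recovery together. This limits how literally you can read the ratio as a difference in killing, but the drug-dependent disadvantage remains.

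The student could reasonably conclude that growth under modeled microgravity makes V. fischeri more susceptible to polymyxin B, by about threefold in viable counts in this assay. Since both non-motile mutants respond like the wild type, the effect does not require motility. The result is consistent with an altered outer membrane, although it does not identify the change or imply a threefold shift in MIC. A short killing time course, an outer membrane permeability assay and lipid A analysis would be sensible ways to pursue the mechanism.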